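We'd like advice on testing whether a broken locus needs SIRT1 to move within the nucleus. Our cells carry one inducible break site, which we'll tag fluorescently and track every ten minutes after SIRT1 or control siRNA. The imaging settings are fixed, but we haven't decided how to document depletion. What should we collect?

You'll be lowering a protein everywhere in order to learn about one tiny place. A large overall handicap can matter surprisingly little locally. In protein engineering, a binding motif crippled by mutation can still block its target when fused to it, probably because it is never allowed to drift away.

Nothing tethers your leftover SIRT1 like that, but the break recruits it, and probably needs very little. If movement looked normal, you might rule out a protein that you had never removed from the locus. Substantial SIRT1 can get there, if somewhat late, despite a much fainter western band and increased p53 acetylation.

So collect chromatin from dishes treated alongside those you image, before cutting and at 0, 4, 16 and 24 hours after induction ends. Measure SIRT1 and its substrate mark H4K16ac next to the break by ChIP, correcting for IgG background and total histone respectively. Controls should show recruitment, while effective knockdown should keep SIRT1 near background and acetylation raised throughout. If yours doesn't, leave the requirement open until you have tested a knockout, degron or inhibitor with the same local measurements.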